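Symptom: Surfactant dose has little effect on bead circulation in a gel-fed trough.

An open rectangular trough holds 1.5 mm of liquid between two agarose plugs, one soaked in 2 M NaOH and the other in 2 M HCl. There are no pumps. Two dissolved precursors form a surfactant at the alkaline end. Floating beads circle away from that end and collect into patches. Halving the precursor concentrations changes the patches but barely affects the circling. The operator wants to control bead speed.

Likely cause: The plugs may be driving the circulation themselves. They release dense solutions just as pumped inlets do, and molar acid and base can stir a layer this deep without making surfactant. Motion away from the alkaline plug does not establish Marangoni flow, so adjusting the precursors may achieve little.

Check: Estimate the buoyant speed as Δρgh³/(48μL), using density contrast Δρ, depth h, viscosity μ and plug spacing L. Then leave out each precursor in turn, keeping the depth fixed and using freshly soaked plugs. For each run, average a velocity map over about two minutes and score the patches separately. If circling survives both omissions and patches disappear, the plugs account for circulation and the surfactant for aggregation. A drop in speed suggests that the surfactant also contributes to flow.

Remedy: Match the densities of the bath and both soaking solutions with an additive of little surface activity. Buoyant circulation should weaken. Until it does, treat buoyancy as unproven, because neutralisation heat and salt gradients also survive the omissions.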